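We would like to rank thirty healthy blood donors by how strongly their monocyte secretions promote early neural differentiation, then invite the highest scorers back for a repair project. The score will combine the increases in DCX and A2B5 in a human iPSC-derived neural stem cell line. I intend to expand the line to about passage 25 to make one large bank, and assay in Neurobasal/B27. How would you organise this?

Bank early enough to assay below passage 10, and make KnockOut DMEM/F-12 with 2% B27 your starting medium. Otherwise you risk ranking noise. In an embryonic stem cell-derived human line, monocyte secretions lift both of your markers in that medium, but lift neither in Neurobasal/B27. At passages 20–30, DCX still increases and A2B5 does not, which would erase half your score. Falling KI67 offers no reassurance, as it occurs in either base and in older cells.

Your iPSC line needs its own confirmation. Take a few donors and test both bases on a shared plate, using 25% conditioned medium, 25% cell-free medium and a known differentiation inducer.

For every donor, condition serum-free medium for 48 hours with 2 × 10^5 CD14+ monocytes per 200 µl. In the full screen, dose at 5%, 12.5% and 25% with matched controls, exchange 80% on day 4, and count positive and total cells on day 8.

Freeze the early bank now, and book the thirty donors once the pilot identifies a responsive base.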